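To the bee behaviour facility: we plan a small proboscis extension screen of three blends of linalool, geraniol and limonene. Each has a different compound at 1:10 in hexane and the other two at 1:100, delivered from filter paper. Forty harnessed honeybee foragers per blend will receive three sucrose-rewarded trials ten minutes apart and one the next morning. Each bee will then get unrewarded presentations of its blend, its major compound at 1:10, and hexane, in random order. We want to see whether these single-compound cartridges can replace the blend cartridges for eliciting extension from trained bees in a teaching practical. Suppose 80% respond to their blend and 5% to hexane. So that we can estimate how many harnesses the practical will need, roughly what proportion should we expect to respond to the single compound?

The obvious expectation is that bees learn mainly the compound in tenfold excess, but they smell the vapour rather than the solution. Typical vapour pressures are roughly 200 Pa for limonene, 20 for linalool and 4 for geraniol. Assuming ideal mixing, limonene would overwhelmingly dominate its own blend, linalool would about tie with the minor limonene in its blend, and geraniol would be outweighed about fivefold in its own.

That looks bad for geraniol, but it leaves out depletion and the bee's sensitivity. The small limonene load is the first to leave the paper once the hexane has gone, while the alcohols persist. Both alcohols are also highly salient to honeybees, and geraniol is a Nasanov pheromone component. For substitution to fail, limonene would have to largely prevent learning of a strong, salient odour over four rewarded trials. That remains a risk with very fresh cartridges, but I would not forecast it.

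Could the bees instead learn the blend as something distinct from its parts? They can, but nothing here trains them to reject the components, and the test compound comes at its training concentration. Removing the minor compounds should cost only a modest share of responses. Extinction over three tests should be small, and random ordering spreads it equally over blend and compound. Overnight forgetting is already included in your 80%, while 5% to hexane argues against responses to airflow or solvent.

I would therefore expect the single compound to retain around nine tenths of the blend response, so plan on about 70% of tested bees responding. I am fairly confident of 60 to 80% overall, and least sure of geraniol. That means about 28 responders per 40 bees tested, or roughly 15 harnessed bees surviving to the practical for every ten responders you need.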